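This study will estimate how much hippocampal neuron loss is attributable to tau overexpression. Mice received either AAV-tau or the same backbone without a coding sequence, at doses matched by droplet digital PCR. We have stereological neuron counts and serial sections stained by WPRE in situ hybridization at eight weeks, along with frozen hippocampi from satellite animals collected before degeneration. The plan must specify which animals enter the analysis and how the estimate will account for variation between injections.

The control transcript has no open reading frame, so we predict weak, punctate staining beside the cell-filling tau signal, even if tau destroys many neurons. Density probably reflects RNA retention or decay as well as delivery. A common intensity cutoff would discard well-injected controls, and adjusting for density would distort the tau effect because density tracks treatment group.

1. We will set detection to capture isolated puncta, using pilot sections and uninjected tissue.
2. We will outline the territory containing labeled cells across sections and calculate coverage as its area inside the hippocampus divided by total hippocampal area.
3. Exclusion for failed delivery will require absent or misplaced labeling in a working assay.
4. Vector DNA in the satellite tissue will test whether the groups received comparable amounts.
5. We will report percentage loss as 100 × (1 − mean tau count / mean control count), with a confidence interval and no normalization to WPRE density.

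Support for the staining prediction is narrow, and these safeguards are unvalidated. We will therefore inspect both patterns against a nuclear counterstain first.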